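As a Legionella culture stops growing, cells lacking the export adaptor IcmS destroy DotL, a core part of their secretion machine. Harvest them then, and even proteins that never use the adaptor are exported poorly. You removed one thing, the cell lost two, and the first took all the blame.

Keep that in mind as we turn to yeast.

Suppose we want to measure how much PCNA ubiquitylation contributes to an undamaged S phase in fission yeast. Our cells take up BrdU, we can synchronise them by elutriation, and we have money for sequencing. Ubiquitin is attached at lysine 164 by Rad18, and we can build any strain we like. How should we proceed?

Many of you will want to change that lysine to arginine. But then ubiquitylation is your adaptor, and PCNA is the core machinery that you hope is unharmed. K164R can slow bulk replication while rad18Δ barely does. It can also lower DNA-bound Polε, although deleting Rad18 or the SUMO ligase Pli1 doesn't. So the clamp itself is probably impaired, and you would overestimate what modification does. With Legionella you can harvest before the damage occurs. Here the reason is unknown, and we need different strains.

Make rad18Δ your main strain. Since other labs' results are mixed, check it beside wild type, K164R and the double mutant. Accept only defects that both singles share and the double doesn't worsen. Then sequence BrdU-labelled DNA, comparing strains when each has copied a quarter, half and three quarters of its genome. Expect late regions to lag while early origins keep pace, and back that up by looking for less loaded PCNA and more single-stranded gaps.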